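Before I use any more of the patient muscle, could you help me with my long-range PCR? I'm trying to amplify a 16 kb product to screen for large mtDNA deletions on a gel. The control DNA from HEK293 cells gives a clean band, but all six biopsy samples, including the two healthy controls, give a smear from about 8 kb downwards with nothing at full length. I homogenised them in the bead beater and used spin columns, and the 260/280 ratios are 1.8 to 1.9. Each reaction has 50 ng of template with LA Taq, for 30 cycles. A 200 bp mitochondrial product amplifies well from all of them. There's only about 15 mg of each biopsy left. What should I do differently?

The bead beating has most likely sheared your DNA. That explains why the healthy controls fail while the 200 bp product works, and 260/280 says nothing about length.

Before touching more tissue, run the existing extracts beside the HEK293 DNA on a 0.6% gel or genomic TapeStation. If they sit mostly below 16 kb, you have your answer. If they look intact, spike one into the HEK293 reaction to test for inhibition, and try 1 to 10 ng of template, since muscle is rich in mtDNA and overloading also smears.

For re-extraction, practise on spare or animal muscle, then use 5 mg of a healthy control. Mince it with a scalpel and digest with proteinase K at 56°C until dissolved, from a few hours to overnight. Purify by salting out or with a high molecular weight kit, mixing by inversion and using wide-bore tips. Keep the DNA in TE at 4°C. In the PCR, keep denaturation to about 10 seconds and extend at 68°C for 15 minutes.

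If full length still fails, use two overlapping 8 to 9 kb products, bearing in mind that a deletion removing a primer site will be missed. Keep the sheared extracts, too, as they're fine for an ND4/ND1 ddPCR to measure deletion load, which long-range PCR exaggerates by favouring shorter molecules.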